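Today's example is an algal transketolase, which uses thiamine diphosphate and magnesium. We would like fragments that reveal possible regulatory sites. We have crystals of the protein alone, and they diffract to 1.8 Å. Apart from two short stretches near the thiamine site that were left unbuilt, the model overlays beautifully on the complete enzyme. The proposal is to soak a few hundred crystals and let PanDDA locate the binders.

Those two unbuilt stretches should catch your eye, because they sit where the missing cofactor belongs. They are probably mobile loops. Remember that PanDDA asks where one crystal differs from the average, and a wandering loop answers that question just as a ligand does. You could end up with mostly false events. Your beautiful overlay offers no protection, since it compares only the atoms somebody could build.

So we co-crystallize with magnesium and saturating thiamine diphosphate, leaving substrates out. How much do we need? Estimate occupancy as L/(L + Kd), with L the free cofactor in the drop, and aim above 95 percent. Yes, we lose a pocket, but we weren't targeting it, and its ligands would probably bind other thiamine enzymes too.

Next, we check that cofactor and loops survive a mock soak, supplementing the soak if occupancy drops. Support for this strategy is narrow, so we also pilot about forty solvent-only crystals and a few fragments. If the same loops keep lighting up, we complete the ground-state model, and if that fails, we reconsider the protein state.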